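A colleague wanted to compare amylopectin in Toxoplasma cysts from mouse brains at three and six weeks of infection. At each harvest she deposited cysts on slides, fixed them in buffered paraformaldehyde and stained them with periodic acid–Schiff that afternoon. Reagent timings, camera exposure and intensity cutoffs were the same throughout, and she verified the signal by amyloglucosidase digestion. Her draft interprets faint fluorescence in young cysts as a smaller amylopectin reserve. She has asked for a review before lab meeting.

Both harvests went straight from paraformaldehyde fixation to staining on the same day. That settles the first question a reviewer should ask about faint cysts, which is whether their preparation dimmed them.

The concern arises when slides are fixed and banked in methanol at −20 °C. Such cysts fluoresce less, so fixed cutoffs assign them too little amylopectin, even though the pattern over time survives. Her slides never entered methanol, and neither group waited in storage. There is no difference in fixative or slide age to explain away.

Her ordinary reading is therefore appropriate. The digestion control supports the identity of the signal, and low amylopectin early in chronic infection is biologically plausible. She should proceed by dividing the pixels in each intensity bin by the total for that cyst, then comparing those fractions between harvests. The conclusion should be worded as relative amylopectin content, since the stain does not give an absolute mass.

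I see no reason to repeat the harvests or adjust the intensities. She can present the analysis as planned.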